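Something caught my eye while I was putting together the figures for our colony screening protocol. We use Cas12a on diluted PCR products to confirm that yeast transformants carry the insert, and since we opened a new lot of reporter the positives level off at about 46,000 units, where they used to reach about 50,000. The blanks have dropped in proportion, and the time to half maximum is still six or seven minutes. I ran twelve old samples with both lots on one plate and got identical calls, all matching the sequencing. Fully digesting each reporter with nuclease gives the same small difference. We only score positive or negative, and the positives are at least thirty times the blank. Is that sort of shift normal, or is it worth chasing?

Yes, that sort of shift is normal, and I wouldn't chase it. An 8% difference in brightness between reporter lots is unremarkable, and usually reflects small differences in concentration, labelling or the volume used for resuspension.

You have also already done the checks that settle it. Complete nuclease digestion gives the same difference without involving Cas12a, which places it in the reporter itself. The unchanged time to half maximum shows that the reaction is running as before, and because the blanks fell in proportion, you have lost no separation between positives and negatives. With twelve matching calls confirmed by sequencing and positives at least thirty times the blank, the new lot is fine to use at the same concentration.

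For the protocol, if your cutoff is written in raw fluorescence units, I'd express it relative to the controls on the same plate, so that it carries over between lots and readers. For the figures, either use data from one lot or normalise each run to its positive control and say so in the legend. Record the lot change and your comparison, and carry on screening.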